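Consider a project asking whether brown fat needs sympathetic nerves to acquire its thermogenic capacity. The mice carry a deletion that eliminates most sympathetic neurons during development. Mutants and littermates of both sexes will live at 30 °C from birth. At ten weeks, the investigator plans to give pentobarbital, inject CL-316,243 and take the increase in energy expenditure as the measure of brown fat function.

This design can make healthy tissue appear defective. Warm-reared mice with body-wide sympathetic loss can respond weakly under pentobarbital despite normal brown fat respiration and UCP1. Much of the shortfall depends on anesthesia, although its mechanism has not been established.

The animals should therefore be measured awake. Acclimate each for 90 minutes in its own metabolic cage at 33 °C, inject saline, and then give 1 mg/kg CL. Average the induced expenditure from 40 to 180 minutes after the saline, and inspect the curve for a delayed rise. Compare genotypes within each sex using ANCOVA with genotype, sex and body weight. Movement and handling add noise, but most of the gap can vanish. Males may retain a deficit.

Next, examine the tissue. Digest it in 2 mg/mL type 1 collagenase and record respiration at baseline and after successive additions of 1.25 µM CL, 1 µM oligomycin and 10 µM FCCP. Run genotypes together, repeat with chambers exchanged, and measure depot mass and thermogenic proteins. Assign a defect to brown adipocytes only when the isolated cells also fall short.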